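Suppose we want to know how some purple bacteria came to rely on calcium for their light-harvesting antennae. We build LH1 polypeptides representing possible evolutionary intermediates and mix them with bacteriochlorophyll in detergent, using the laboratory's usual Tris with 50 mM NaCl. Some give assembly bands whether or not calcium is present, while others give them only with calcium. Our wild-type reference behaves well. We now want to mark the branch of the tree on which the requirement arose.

That mark depends on an absent band, so ask what else could remove the band. Engineered polypeptides may be only just able to assemble. An ionic strength of about 0.06 M can push their calcium-free assembly out of sight, while some assembly with calcium survives. We could end up drawing a history of salt sensitivity.

You might point to the reference, but wild type tolerates salt, so it cannot speak for a fragile construct. You might suggest traditional phosphate buffer, but that takes us up to about 0.12 M and precipitates calcium. We need to go down, to around 0.02 M.

First, count the ions. Multiply each molar concentration by the square of its charge, add the products, and halve the total. Include chelators. Taking our Tris as 50 mM at pH 8.5, we get about 0.015 M without the NaCl and 0.065 M with it.

Second, and above all, leave the salt out. Weigh 435 mg of Tris base and 221 mg of Tris hydrochloride for each 100 mL. Do not titrate back and forth, because that puts ions in again.

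Third, give each α its matching β, since a wild-type substitute may fail. Add pigment, and take octyl glucoside from 0.9% to 0.75% to roughly 0.64%, watching for the best formation of the B820 subunit.

Fourth, split the sample, supply one half with 5 mM calcium chloride, and bring both to 4 °C. A further calcium-free tube with 15 mM NaCl controls for the added ionic strength.

Fifth, repeat with progressively more salt. The evidence for this effect is narrow and its mechanism is unknown, so each construct needs checking.

Finally, compare B820 and LH1 with free pigment, treating peak position as a separate trait. Where calcium-free assembly emerges, record any fold enhancement by calcium alongside the ionic strength. Elsewhere, write "not detected under these conditions." Only then should we return to our tree.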